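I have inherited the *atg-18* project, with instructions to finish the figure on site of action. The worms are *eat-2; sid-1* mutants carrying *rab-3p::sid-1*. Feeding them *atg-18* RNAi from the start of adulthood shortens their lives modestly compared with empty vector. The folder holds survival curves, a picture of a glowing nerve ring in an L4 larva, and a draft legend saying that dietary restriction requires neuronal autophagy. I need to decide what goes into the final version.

The picture shows a larva, but these worms ate RNAi bacteria for weeks. The *rab-3* promoter can become active in the intestine from about adult day 5, and a *rab-3p::sid-1* strain has responded to RNAi against a gut gene. Losing intestinal autophagy can cost dietary-restricted worms roughly a tenth to a fifth of their lifespan, enough to cover a modest effect like ours. Siblings without the transgene won't settle it, since the transgene would be the source of the leak.

My priority is therefore to learn where silencing happens in old worms.

1. I will image a *rab-3* reporter on adult days 1, 5 and 10, and later if I can, watching the posterior intestine. Nontransgenic worms of the same age will show me how much glow is autofluorescence.
2. I will feed our actual strain *elt-2*, *bli-3* and *unc-112* RNAi to probe intestine, hypodermis and muscle, beside RNAi-competent and unrescued worms. A tissue can respond without visibly fluorescing.
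3. Those phenotypes can miss a leak that begins after development, so I will also target a fluorescent reporter by RNAi and measure its loss inside and outside neurons in aged adults.
4. I will put unrescued *eat-2; sid-1* worms through the same assays and confirm that *atg-18* RNAi leaves their survival unchanged, because some gut silencing can persist without *sid-1*.
5. I will knock down *atg-18* in *eat-2; rde-1* worms rescued with *nhx-2p::rde-1*. Similar shortening would mean the gut could explain our curves, though neurons might still contribute. No shortening despite verified knockdown would favor neurons.

The evidence for leakage covers few lines, and nobody has shown that it causes a lifespan effect, so our own checks must decide. For now, my legend will say that *atg-18* is needed in transgene-expressing cells, possibly including the aging intestine, with a neuronal requirement unproven.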